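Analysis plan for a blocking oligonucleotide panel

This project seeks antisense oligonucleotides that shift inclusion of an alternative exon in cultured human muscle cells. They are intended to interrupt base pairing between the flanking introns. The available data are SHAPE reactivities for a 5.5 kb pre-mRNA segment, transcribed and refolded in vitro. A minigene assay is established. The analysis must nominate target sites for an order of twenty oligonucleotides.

Target selection depends on identifying the pairings that operate in cells. A SHAPE-directed model alone could omit them, because it reflects the prevailing protein-free conformation and penalizes strands that are open there. Suboptimal sampling carries the same bias.

We will therefore fold and sample the complete segment both with reactivities and without them, with unrestricted pairing distance. Ten helices joining the introns will advance: four common to both runs and three unique to each, ranked by pairing probability within their category. High reactivity or a competing local stem will not lower the rank of an unrestrained prediction. These quotas have not been validated, so we will report outcomes by category.

Each helix will be disrupted from either side and then restored in the minigene. Taking the splicing outcome that disruption reduces as a fraction of wild type, we will require the double mutant to clearly exceed both singles and their product.

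Oligonucleotides will target both arms of supported helices, whichever fold proposed them. Regions lacking predictions will be recorded as unresolved.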